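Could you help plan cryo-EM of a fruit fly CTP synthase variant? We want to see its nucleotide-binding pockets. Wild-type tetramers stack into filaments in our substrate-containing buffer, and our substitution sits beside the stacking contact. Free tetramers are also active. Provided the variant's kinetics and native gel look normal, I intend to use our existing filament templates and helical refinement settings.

Find out what the variant looks like in ice before using those templates. Active free tetramers could account for normal kinetics, and a normal gel does not guarantee filaments on a grid. In human cystathionine beta-synthase, the interface variant P422L can look normal biochemically while lacking filaments on ligand-free grids. That is a different enzyme, so I would treat the same outcome in yours as a possibility worth a short screen.

Prepare variant and wild type together, at the same concentration and in the same buffer, with and without substrates. Note any precipitation, then record a few micrographs of each under your intended collection conditions. Judge filament loss in a condition where the wild-type control assembles.

If only the control has filaments, tracing will pass over your free particles. My initial choice would then be blob picking at tetramer dimensions, with a box 1.5–2 times the tetramer's longest axis. Include a larger pick for two stacked tetramers, and refine without helical symmetry. Make the four screening samples next, and keep your templates for any condition in which the variant itself shows filaments.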